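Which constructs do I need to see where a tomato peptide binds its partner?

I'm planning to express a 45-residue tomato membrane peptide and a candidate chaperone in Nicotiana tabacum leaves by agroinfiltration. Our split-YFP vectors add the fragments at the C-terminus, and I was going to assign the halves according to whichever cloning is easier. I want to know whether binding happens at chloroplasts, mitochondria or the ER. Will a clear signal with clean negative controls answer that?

Assign the halves both ways and image the two pairings side by side. One controlled signal is enough to detect an interaction, but it can leave out a location. The small viral protein P3a fluoresces with P17 in both C-terminal pairings, yet only one shows mitochondria. Watch for the same in your peptide.

Get N-terminal vectors as well, because changing ends can also change the site. Try the peptide tagged at each end, both in the split assay and alone with intact YFP, titrating the latter. Start the split assay with equal strain proportions and a final OD600 of up to 0.3. Look at live cells after three days, with markers for all three compartments, and don't pick cells for their overlap.

If the configurations agree, report the shared location for the tagged proteins and skip targeting mutants. If they differ, you could probe a suspected signal by mutating it with the tag at the other end. In that case, publish every pattern and keep any organelle seen just once on your list as provisional.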